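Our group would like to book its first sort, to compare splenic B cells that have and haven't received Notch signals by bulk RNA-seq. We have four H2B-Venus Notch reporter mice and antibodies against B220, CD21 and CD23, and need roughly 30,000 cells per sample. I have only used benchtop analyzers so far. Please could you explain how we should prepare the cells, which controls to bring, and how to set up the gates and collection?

Venus won't cleanly separate signaled from unsignaled cells. Nearly all follicular cells express it, and dim marginal zone cells retain high Hes1, probably having lost Venus through division and early plasma cell differentiation. Sort bright and dim cells within each subset, from each mouse separately, and check Hes1 and Dtx1 before calling any unsignaled.

1. Mash spleens cold, lyse red cells, Fc-block and stain. Filter at 10 to 20 million cells/ml in PBS with 2% FCS and 2 mM EDTA, then add DAPI.
2. Bring unstained and fully stained wild-type cells, single stains including DAPI, and unstained reporter cells.
3. Gate live B220-positive singlets, then follicular (CD21-intermediate, CD23-high) and marginal zone cells (CD21-high, CD23-low). Set background against wild type. Take the follicular Venus extremes, and split marginal zone cells at the valley, leaving a gap.
4. Sort 30,000 cells in purity mode (85 µm nozzle) into 750 µl TRIzol LS, top up to 1 ml with RNase-free water, vortex and freeze.

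Avoid FITC, which overlaps Venus, and book about three hours, including purity checks sorted into buffer.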